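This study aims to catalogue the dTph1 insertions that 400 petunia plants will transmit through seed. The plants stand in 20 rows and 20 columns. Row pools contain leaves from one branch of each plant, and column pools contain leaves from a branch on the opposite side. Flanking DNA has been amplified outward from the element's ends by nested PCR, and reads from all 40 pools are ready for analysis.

We will sum reads from both junctions, normalize by pool depth, and call sites exceeding background in exactly one row and one column. Background will come from unrelated pools. Neither a second junction nor a typical heterozygous count will be required, because PCR compounds efficiency differences between junctions and can erase one end of a real insertion. A given junction amplifies similarly across pools, so detection in separate branches is the better evidence. Single-axis sites will be labelled probably somatic. Progeny tests will include weak and one-ended calls to check inheritance.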